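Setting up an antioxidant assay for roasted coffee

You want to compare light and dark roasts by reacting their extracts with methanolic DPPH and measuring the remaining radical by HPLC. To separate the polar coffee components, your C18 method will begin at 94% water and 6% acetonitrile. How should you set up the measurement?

Likely trouble: Water-rich, unbuffered gradients convert DPPH to DPPH-H, sometimes erasing the peak even at 1 mM.

Check: Omit acetic acid from the eluent. Inject fresh DPPH alone under your gradient and isocratic 60% acetonitrile, matching concentration, flow and volume. Less radical (517 nm) with more DPPH-H (330 nm) under the gradient indicates conversion.

Action: If so, run 0.5–2.5 mM and locate the radical/DPPH-H plateau, excluding detector saturation. First try a final concentration on it, say 2.5 mM if it starts at 2 mM. Recheck, then compare roasts against a same-gradient DPPH-only control.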